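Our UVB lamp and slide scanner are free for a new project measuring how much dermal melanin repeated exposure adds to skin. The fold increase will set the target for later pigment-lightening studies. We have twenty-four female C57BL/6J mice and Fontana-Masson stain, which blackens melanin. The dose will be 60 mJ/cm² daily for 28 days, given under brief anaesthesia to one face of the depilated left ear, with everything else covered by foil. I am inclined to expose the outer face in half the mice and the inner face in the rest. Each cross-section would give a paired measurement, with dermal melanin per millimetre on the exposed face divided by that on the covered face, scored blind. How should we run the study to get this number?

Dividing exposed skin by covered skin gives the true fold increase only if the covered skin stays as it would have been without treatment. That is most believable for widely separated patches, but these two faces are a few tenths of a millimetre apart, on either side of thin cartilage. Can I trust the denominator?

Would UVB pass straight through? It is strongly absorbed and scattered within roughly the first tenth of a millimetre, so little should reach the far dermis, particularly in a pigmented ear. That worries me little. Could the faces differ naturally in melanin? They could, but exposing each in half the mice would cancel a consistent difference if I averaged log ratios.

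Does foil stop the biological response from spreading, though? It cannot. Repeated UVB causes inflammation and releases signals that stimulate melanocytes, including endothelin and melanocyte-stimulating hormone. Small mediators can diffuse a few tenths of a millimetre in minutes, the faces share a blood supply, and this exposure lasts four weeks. So I cannot assume that the covered face stays unchanged. Can I predict which way it moves? Those signals suggest darkening, but here argument is a poor guide, and the answer comes only from having such ears measured. The shaded dermis tends to lose melanin, dropping below unirradiated levels, while the two faces together hold roughly the usual amount. That observation has a narrow base and no established mechanism.

What would it do to my number? With equal starting values, a 50 percent gain on one side and a 50 percent loss on the other would read as a threefold increase. Swapping faces would preserve that error, and the right ear could share systemic effects.

I would give twelve randomly chosen mice outer-face UVB and handle twelve identically without it. Scoring blind, I would divide the exposed face, the covered face and their total by the matching sham means. The first gives my lightening target, and the others show whether the ear gained any dermal pigment overall. I am confident this is safer than pairing faces.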